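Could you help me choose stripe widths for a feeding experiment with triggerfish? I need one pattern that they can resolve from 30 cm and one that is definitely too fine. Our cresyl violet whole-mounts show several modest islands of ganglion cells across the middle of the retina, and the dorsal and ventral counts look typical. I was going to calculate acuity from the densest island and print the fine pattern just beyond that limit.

Hold off printing, because your fish may see that fine pattern. Triggerfish vitreous is thick and can stick along the central meridian, where it weakens staining. Your islands could be a continuous streak whose peak is two to three times higher, which would raise acuity by roughly 40–70%. Typical dorsal and ventral counts cannot exclude this, and an undercounted peak sets no upper limit.

First, compare cells in and between the islands with peripheral cells. Dark, widely spaced cells indicate a real gap, whereas pale areas are missing data. If the band is pale, prepare another retina, clearing the central vitreous without scraping the cell layer, and confirm that it stains evenly.

Then count about 200 sites and resample the peak at half the spacing. With peak density D in cells/mm² and lens radius r in millimetres, calculate a = arctan(1/(2.55r)) in degrees and acuity A = √D/(2a). At 30 cm, one dark and light stripe pair at this limit spans about 5.2/A mm. Make the fine pattern comfortably finer, and the visible one several times coarser, since behavioural acuity usually falls below the anatomical estimate.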